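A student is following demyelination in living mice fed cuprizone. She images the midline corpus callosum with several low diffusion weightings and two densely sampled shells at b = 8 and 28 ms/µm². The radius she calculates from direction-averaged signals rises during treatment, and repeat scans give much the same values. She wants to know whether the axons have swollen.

**1. Why don't the repeat scans settle it?**

They establish precision only. Thick glial processes could add the same bias at every scan, because the estimate strongly favors large structures.

**2. What can she test with her existing images?**

She can see whether two estimators agree, as they must for one axonal compartment. Rician spherical harmonic fits give the spherical mean (SM, order-zero norm) and spherical variance (SV, order-two norm). She divides by the unweighted signal and pools voxels to an SNR near 100. For each high shell she forms y = √b·SM and y = b^(3/2)·SV/(2bD∥ − 3), fitting parallel diffusivity D∥ from the low shells. Each version gives r⁴ = ln(y₁/y₂)/(κ₂ − κ₁), where κ = 7γ²G²δ/(48D₀) and D₀ ≈ 2.5 µm²/ms. A paired offset that neither simulated noise nor plausible D∥ explains suggests unmodeled signal.

**3. If SV gives less, is that the true axon radius?**

She cannot assume so. Somas drop out of SV, but imperfectly isotropic processes raise both radii, generally SM faster. She should call both effective MR radii. The glial explanation rests on simulations, so she should check it histologically.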